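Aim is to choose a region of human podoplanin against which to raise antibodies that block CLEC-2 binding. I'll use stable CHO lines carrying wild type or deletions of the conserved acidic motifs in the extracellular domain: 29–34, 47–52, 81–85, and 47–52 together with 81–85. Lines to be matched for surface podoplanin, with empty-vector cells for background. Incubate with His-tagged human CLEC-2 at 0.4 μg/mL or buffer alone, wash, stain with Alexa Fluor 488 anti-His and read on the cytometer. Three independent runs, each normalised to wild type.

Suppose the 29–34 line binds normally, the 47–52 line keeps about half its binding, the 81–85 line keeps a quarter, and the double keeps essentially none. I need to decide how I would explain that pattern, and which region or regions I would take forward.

Podoplanin's ectodomain is a flexible, O-glycosylated chain with little fixed fold, and CLEC-2 recognises short acidic motifs with an adjacent sialylated glycan. Could the deletions just be distorting the protein? That is unlikely, since there is little structure to disrupt, surface levels are matched, and the similar 29–34 deletion is harmless.

The pattern is best explained by two binding sites, with 81–85 contributing more than 47–52. Each supports some binding alone, and together they account for essentially all of it. Residues 29–34 are dispensable here.

I'll take the region around 81–85 forward first and 47–52 second, screen antibodies for CLEC-2 blocking on wild-type cells, and combine them for the fullest blockade.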